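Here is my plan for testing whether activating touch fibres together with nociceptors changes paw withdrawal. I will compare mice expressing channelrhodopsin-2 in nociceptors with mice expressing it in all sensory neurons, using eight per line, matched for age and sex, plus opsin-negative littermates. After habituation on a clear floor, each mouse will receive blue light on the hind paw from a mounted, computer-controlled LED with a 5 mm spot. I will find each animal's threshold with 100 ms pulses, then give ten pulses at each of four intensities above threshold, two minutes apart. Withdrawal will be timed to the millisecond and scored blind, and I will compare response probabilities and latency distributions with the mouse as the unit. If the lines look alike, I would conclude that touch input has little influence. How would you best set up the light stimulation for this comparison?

A mounted LED and blind, millisecond scoring remove most of the variation from aiming and judgement. Your opsin-negative littermates will reveal responses to the visible flash or to warming, and two minutes between pulses should limit sensitisation. The harder issue is whether this stimulus gives touch input an opportunity to matter.

An abrupt pulse over a 5 mm spot makes many nociceptors fire almost simultaneously. Such a volley is a very effective trigger for withdrawal, and above threshold the latency may consist largely of conduction and movement time. Touch fibres could substantially alter how the spinal cord integrates weaker, sustained nociceptive input, yet barely change a reflex launched this way. Testing four intensities helps less than it seems, because all four share that sudden onset and all exceed threshold.

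Setting intensities from each animal's own threshold compounds the problem. If touch input raises the light needed for withdrawal, you will give that line more light and compensate for the very effect you are seeking. You could then obtain closely matching probabilities and latencies, and conclude that touch has little influence, when your stimulus had concealed it.

A slowly rising light should recruit fibres less synchronously and leave time for inhibition or facilitation to develop. Withdrawal time then tells you how much light was needed, so a modest influence can become a sizeable delay or advance. Ramps do have a weakness, since rapidly adapting fibres may respond poorly to them, and that is a reason to retain the pulses alongside.

I would make a linear ramp of about fifteen seconds the main comparison, with identical measured irradiance at the paw for both lines, and interleave your pulses, reporting their absolute thresholds. Run the opsin-negative mice through the full ramp, because longer illumination produces more heat. I am fairly sure this is the more sensitive test, though I cannot promise a difference, and unequal opsin expression between lines could contribute to one. Similar pulse responses alone would support a conclusion only about brief, synchronous activation.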